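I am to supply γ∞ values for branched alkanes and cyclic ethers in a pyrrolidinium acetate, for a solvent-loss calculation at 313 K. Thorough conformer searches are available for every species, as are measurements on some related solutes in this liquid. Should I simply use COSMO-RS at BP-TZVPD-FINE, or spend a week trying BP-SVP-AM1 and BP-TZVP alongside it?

Missed conformers would be the standard worry, but the searches cover that.

Less obvious is my assumption that the finest calculation gives the truest magnitudes. Where careful inputs pass through a rough model, better inputs may merely change the error, probably because the roughness dominates.

My inputs are quantum chemical, and the rough part is the interaction model. In diethyl phosphates, FINE can overshoot alkane γ∞ tenfold. If acetate follows suit, I would badly understate the alkane carried off in the ionic liquid. I can only suspect that, given the different anion and the conflicting experience of other labs.

I will spend the week. In diethyl phosphates the lowly BP-SVP-AM1 tends to be closest for hydrocarbons, albeit low, BP-TZVP is lower, and FINE is best for ethers, ketones and alcohols. To learn what holds here, I will run all three on the measured solutes, with matching ion files and on the ion-pair basis. Alkanes and ethers will each get whichever level minimises their root mean square of ln(predicted/measured), even if that is the cheapest.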